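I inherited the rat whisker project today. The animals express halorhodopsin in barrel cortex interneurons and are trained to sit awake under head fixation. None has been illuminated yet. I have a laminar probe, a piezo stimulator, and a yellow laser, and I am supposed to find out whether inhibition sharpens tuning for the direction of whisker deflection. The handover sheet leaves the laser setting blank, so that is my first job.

My instinct is to map the whole power curve, but that could spoil the cortex I want to measure. With too little inhibition, sensory responses can vanish and activity can turn irreversibly bursty. My interleaved controls would be altered too, and I might wrongly conclude that inhibition does nothing.

So I'll first save spontaneous firing and whisker responses with the laser shuttered. Then, with the piezo still, I'll raise brief pulses from very dim, stop as soon as population firing clearly increases, and keep that setting. My guide is 100 × (on − off)/off, since brightness alone doesn't tell me suppression strength. The working range of 25–100% comes from mouse auditory cortex, so I'll need to recalibrate it here. For tuning, I'll subtract each condition's own baseline.

Does the danger apply to rats? I don't know. It is unquantified even in mice, and labs disagree about bright light. I'll check by repeating my light-off measurements of rate, burstiness, and whisker responses after titration and at the end. If they stay shifted, a null settles nothing, and I'll start more gently in a fresh animal.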